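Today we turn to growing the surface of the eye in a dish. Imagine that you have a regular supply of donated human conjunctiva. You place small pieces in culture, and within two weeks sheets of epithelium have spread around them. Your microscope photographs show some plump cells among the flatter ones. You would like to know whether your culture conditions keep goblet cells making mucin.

Most of you would stain the final dish for MUC5AC, and perhaps test its medium. But a warehouse can keep shipping after the factory closes. Outgrowths can pass both tests when the transcript is undetectable and full-size protein is almost gone, possibly by living off earlier stock.

So begin before you plate anything. Use dispase to obtain fresh epithelium from every donor, and freeze RNA and protein. Skip this and you miss the first week, when much of the loss happens. Then collect sister outgrowths on days 7 and 14, leaving out the original pieces.

Now measure MUC5AC message by RT-qPCR. Take its Cq and subtract the average for stable references, such as TOP1, RPL13A, ATP5B and CYC1. That is ΔCq. Assuming near-perfect doubling, the surviving fraction is 2^−(ΔCq at harvest − ΔCq at isolation), so ten extra cycles means about a thousandth remains. No signal is meaningful only when your references and day-0 target worked.

Third, assay cell lysate and supernatant separately with enzyme-linked UEA-1, remembering that this lectin recognizes more than MUC5AC. Collect over identical intervals, divide by total cell protein, and compare the two weeks. Secretion exceeding storage proves nothing, since both may be sinking.

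Fourth, resolve reduced lysates on a 3–8% Tris-acetate gel and blot for MUC5AC. Measure the smear at around 500 kDa and up, per microgram loaded. Don't substitute the 100–200 kDa bands, MUC2 or MUC6, which can all linger.

Only then consult your stains. Tally round and elongated positive cells separately, adding the squamous markers CK13 and MUC1, which may hint at fading goblet identity.

To pass, a culture needs quantifiable message and clear full-size protein, both judged against day 0, with these, storage and secretion sustained through week two. The evidence here is limited, so establish allowable declines from sister cultures and minimum levels from pilot donors. And don't apply this verdict to grafts intended to supply progenitors that mature later.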